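A marker is known to be exclusive only among the cells that someone has examined. Elsewhere, it may select other populations too.

Consider rat fat stromal cells being reprogrammed into myelin-forming cells. Several markers used to recognise that lineage in nervous tissue are already present in the starting culture, so counting positive cells overstates conversion, even when the staining is flawless.

Likewise, a mouse line used to delete genes in brown fat also acts in a few cells of the brain's choroid plexus. Testing only the likely organs leaves that small site undiscovered, and the line seems perfectly selective.

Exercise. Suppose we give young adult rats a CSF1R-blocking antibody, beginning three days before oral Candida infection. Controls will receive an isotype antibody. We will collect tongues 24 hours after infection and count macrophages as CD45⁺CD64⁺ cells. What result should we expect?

Solution. Both the treatment and the gate are being trusted in unsurveyed territory, where additional lineages may answer to them. CD64 could include bystanders, as the myelin markers do, and blockade could reach unintended cells, as the deletion line does. A decline would then overstate macrophage loss.

We cannot safely predict clearance. In acutely infected mouse tongue, limited evidence shows that four days of blockade removes most Langerin⁺ dendritic cells, themselves CD64-high, while Langerin⁻ macrophage-like cells stay near control numbers. Their persistence is unexplained and does not follow from the parallels.

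For rats, this is a suspicion to test. Use a trypsin-containing digest to recover intraepithelial cells, and obtain separate absolute counts of Langerin⁺ and Langerin⁻ phagocytes with rat-validated reagents. Check their identities with the dendritic cell factor Zbtb46, and compare each population with infected isotype controls.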